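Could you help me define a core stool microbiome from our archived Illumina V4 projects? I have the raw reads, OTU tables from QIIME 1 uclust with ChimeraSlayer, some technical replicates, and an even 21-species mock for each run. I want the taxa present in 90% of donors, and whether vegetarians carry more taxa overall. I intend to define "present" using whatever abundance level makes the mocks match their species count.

Budget for reprocessing the raw reads, because the software matters most. Your pipeline can leave such mocks five to nine times too rich after light filtering, and it inflates stool diversity too, though perhaps by a different amount. A severe threshold is a poor repair. Demanding 0.25% in at least one sample can cut stool richness by half and remove real mock species, so your core could shrink artificially.

1. Discard singletons and doubletons, followed by OTUs under 0.005% of total reads. Look for all 21 species.
2. If the mocks remain heavily inflated, examine the extras for chimeras and contamination. Rerun everything with UPARSE, a denoiser, or mothur with sequences of three or fewer reads removed. Usually no more than about a dozen spurious OTUs remain.
3. With diet labels hidden, try lower and higher thresholds on the mocks and stool replicates. Relax any that loses a mock species or a recurring sequence you cannot attribute to chimeras, contamination or sequencing error.
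4. Check any dietary difference again after rarefying.

Define your core from the lightly filtered table unless the stool replicates also back a higher threshold.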